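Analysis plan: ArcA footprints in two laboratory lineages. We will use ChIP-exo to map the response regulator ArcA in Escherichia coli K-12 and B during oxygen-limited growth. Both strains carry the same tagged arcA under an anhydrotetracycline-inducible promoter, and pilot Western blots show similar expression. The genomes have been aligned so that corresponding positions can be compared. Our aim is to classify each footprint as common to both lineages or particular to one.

Matched expression does not ensure comparable footprint lists. The phosphorylated fraction can differ about fivefold between strains, potentially hiding sites in either one, and exonuclease trimming cannot recover an unoccupied site.

We will therefore run both strains at 50 and 200 ng/ml inducer, confirming clean low-dose peaks and increased protein at the high dose. Replicates will be processed in parallel with untagged and uninduced controls. For each condition, we will run cold, unboiled extracts on Phos-tag gels beside a heated control and calculate phosphorylation as shifted/(shifted + unshifted) signal.

A footprint will count as shared if each strain passes identical thresholds at either dose. We will also report doses separately and recheck absences at relaxed enrichment. Because peak counts do not measure activity, we will compare enrichment site by site against phosphorylation, separating promoter from non-promoter footprints.

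Support for two doses is correlational and comes from one regulator, and results elsewhere are mixed. Before declaring footprints lineage-specific, we will check which ones change in a kinase-deficient derivative of the more phosphorylated strain.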